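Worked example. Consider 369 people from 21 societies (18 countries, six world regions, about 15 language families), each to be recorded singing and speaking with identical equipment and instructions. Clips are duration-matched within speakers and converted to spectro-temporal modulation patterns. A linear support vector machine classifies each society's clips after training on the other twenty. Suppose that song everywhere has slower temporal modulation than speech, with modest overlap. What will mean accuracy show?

The classifier can succeed on a held-out society only if a boundary learned from the other twenty also separates that society's song from its speech. Temporal modulation rate is represented directly in the features, and song is stipulated to be slower everywhere. A linear model can capture this by weighting slow modulation energy towards song and faster energy towards speech. Each person supplies both kinds of clip, with matched durations and identical equipment, so speaker identity, clip length and microphone offer little information about the label.

One concern is that the societies are not fully independent. Some share a country, language family or region, so a held-out society may have relatives in the training set, and incidental similarities could help classify it. To change the conclusion, those similarities would have to distinguish song from speech within related groups and supply most of the predictive signal. A shared accent or recording environment generally affects both classes. Shared singing styles could help somewhat, but with 18 countries and about 15 families among 21 societies, close relatives make up little of most training sets. More decisively, the temporal difference is present in unrelated societies too, so removing the relatives would leave the useful signal intact. Relatedness matters more for the precision claimed for the mean than for its level.

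A second concern is that overall vocal tempo may vary between societies, shifting the best threshold. A society with unusually slow speech could have more speech clips labelled as song. This would lower some individual scores, but the shifts would have to be large relative to the song and speech difference to bring the mean near chance, which fits poorly with modest overlap.

Mean accuracy should therefore be well above the 50% chance level and short of perfect, roughly 80 to 90% depending on the overlap. It will reflect a real acoustic distinction that generalises across the sampled societies, and holding out whole families or regions should change it little.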